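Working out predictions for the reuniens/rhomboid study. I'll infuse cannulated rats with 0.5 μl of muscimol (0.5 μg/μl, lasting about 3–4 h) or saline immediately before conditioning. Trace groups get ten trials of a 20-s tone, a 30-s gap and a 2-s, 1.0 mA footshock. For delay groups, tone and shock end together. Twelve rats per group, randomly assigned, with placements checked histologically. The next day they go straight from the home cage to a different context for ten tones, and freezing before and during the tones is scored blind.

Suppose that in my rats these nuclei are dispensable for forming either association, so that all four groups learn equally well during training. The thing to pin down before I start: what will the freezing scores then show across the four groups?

Equal learning gives equal freezing only if the memories are equally retrievable the next day. The muscimol should be gone by then, and the saline groups cover the cannula, handling and infusion volume. However, the muscimol rats learn with the midline thalamus silenced and are tested with it working, whereas the saline rats learn and recall in the same state.

That mismatch can make an intact memory hard to retrieve. It is unlikely to matter much for delay conditioning, where ten strong pairings build a robust association through sensory inputs to the amygdala. Bridging a 30-s gap draws on the hippocampus and prefrontal cortex, whose communication these nuclei coordinate. A trace memory formed without them may be organized differently and be poorly accessed once they return. Because trace freezing is usually further from ceiling, even a partial retrieval failure could show. Several hours of inactivation also cover early consolidation, which equal performance during training would not reveal.

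Muscimol could also make the context memory less precise, increasing generalization to the test chamber. A distinct chamber should limit this, but raised pre-tone freezing would shrink a baseline-subtracted tone score, so report the two periods separately.

I would expect high, similar tone freezing in both delay groups, clear but probably lower freezing in the saline trace group, and, most likely, reduced freezing in the muscimol trace group. Pre-tone freezing should be fairly low, though possibly higher after muscimol. The size of the trace deficit needs testing, but your premise does not guarantee matching scores, and this pattern would look just like a requirement for trace acquisition. Cross saline or muscimol before training with saline or muscimol before testing, at least for trace conditioning. Restored freezing in rats given muscimol both times would indicate state dependence, while post-training infusions would address consolidation.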